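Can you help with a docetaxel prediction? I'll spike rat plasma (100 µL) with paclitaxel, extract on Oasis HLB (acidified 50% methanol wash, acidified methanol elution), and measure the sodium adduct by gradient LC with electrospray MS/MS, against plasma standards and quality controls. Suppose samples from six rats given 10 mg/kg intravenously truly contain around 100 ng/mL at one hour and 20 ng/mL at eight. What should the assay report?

I'll follow the docetaxel from the plasma onwards. It starts largely protein-bound, but that binding is reversible and the HLB sorbent captures it well. Could the 50% methanol wash carry it away? Both taxanes are hydrophobic and effectively neutral, so they should stay on through the wash and come off in methanol. Brief, mild acidification should cause little degradation. Any consistent loss also affects the plasma standards, so it calibrates out.

Next the extract reaches the column and source, where surviving phospholipids could suppress or enhance ionisation. To bias the answer, they must change the docetaxel-to-paclitaxel ratio differently in study samples and standards. The cleanup and gradient reduce that interference, the standards contain much the same background, and paclitaxel elutes nearby and behaves similarly. Polysorbate 80, if it is in the dose, would be missing from the standards, but it is broken down rapidly in rodent plasma and matters most in the earliest samples. At one and eight hours, I would expect a residual bias of roughly 10 to 15% at most, far too little to obscure a fivefold fall. A drop in paclitaxel area in the dosed samples would flag anything larger.

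Finally, the drug divides among sodiated, protonated and other ions, and only the sodium adduct is counted. That share can vary with sodium availability, but paclitaxel forms the adduct too, and all the extracts run in the same mobile phase. Drift large enough to matter would show in the quality controls. The lower sample contains 2 ng in 100 µL, which is ample for MS/MS.

I expect the assay to report about 100 ng/mL at one hour and 20 ng/mL at eight, with analytical error roughly within 15% (85 to 115 and 17 to 23 ng/mL), plus the real variation between rats.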